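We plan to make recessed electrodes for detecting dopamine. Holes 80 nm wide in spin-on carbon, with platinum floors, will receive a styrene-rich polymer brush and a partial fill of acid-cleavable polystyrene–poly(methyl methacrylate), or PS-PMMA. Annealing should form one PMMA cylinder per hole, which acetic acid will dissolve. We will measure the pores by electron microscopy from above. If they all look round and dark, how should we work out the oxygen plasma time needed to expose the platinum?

Begin with how the image forms. Its contrast comes largely from the rim and upper part of each pore, so a pore ending on polymer can look just like one ending on metal. Plasma time depends on what lies below.

That difference matters in 75 nm carbon holes with TEOS oxide floors and a styrene-rich brush, where an underfill of acid-cleavable PS-PMMA leaves a plug tens of nanometers thick after PMMA removal. The result is not established for platinum. If it carries over, a brief clean would leave your electrodes insulated, so derive the time from a side view.

1. Prepare one template by the full process and another with only the brush.
2. Cross-section a few holes from each by transmission electron microscopy, and measure the polymer covering the metal.
3. Compare the two. A thin brush layer alone calls for your usual short clean. Thick residue in both calls for better brush rinsing and new sections. Thick residue only after assembly gives you the plug thickness, h.
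4. Measure the directional oxygen etch rate inside the pores, r, by sectioning after a partial etch. Narrow pores can etch more slowly than flat films.
5. Removing h takes h/r. Adding a fractional overetch, f, to cover variation gives t = (h/r)(1 + f).
6. The surrounding polymer erodes throughout that time. Multiply its etch rate by t, and confirm that enough remains to define the electrode.

The thickness matters most, because no modest overetch will rescue a time meant for a few nanometers of brush if the real layer is ten times thicker. Section first, then keep the short clean if only brush remains, or etch for t if assembly leaves a plug.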